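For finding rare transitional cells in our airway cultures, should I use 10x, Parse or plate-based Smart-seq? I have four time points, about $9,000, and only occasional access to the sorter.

I'd use Parse. You can fix each time point as it comes, store the samples at -80 °C and barcode them together, which reduces batch effects and needs no sorter. Finding rare cells depends mostly on how many you profile.

Aim for roughly 30,000 to 40,000 cells across the four time points, with two or three independent cultures each, at 20,000 to 30,000 reads per cell. A state present at 0.5% would then give you 150 to 200 cells. Get a quote covering fixation, barcoding and sequencing first, because $9,000 will be tight and kit size drives the price.

Choose 10x if your core can beat that quote by multiplexing. Flex also accepts fixed samples and suits human or mouse cultures, provided its probes cover your genes. Smart-seq is better as a follow-up once you have a sortable marker, since several hundred unenriched cells might include only a handful of transitional ones.

Before committing, dissociate and fix a spare culture to check recovery and clumping, washing off apical mucus first if you grow at air-liquid interface. Staining spare cultures for KRT5, KRT8 and your candidate markers will also help you place the time points around the transition, which is the cheapest enrichment available.

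Neighbours that stay attached share a barcode and can look transitional, whatever the platform's quoted doublet rate. Suspect this if a candidate cluster has elevated counts, lacks its own markers and matches a synthetic mixture of its parents. Confirm co-expression within individual cells by staining.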